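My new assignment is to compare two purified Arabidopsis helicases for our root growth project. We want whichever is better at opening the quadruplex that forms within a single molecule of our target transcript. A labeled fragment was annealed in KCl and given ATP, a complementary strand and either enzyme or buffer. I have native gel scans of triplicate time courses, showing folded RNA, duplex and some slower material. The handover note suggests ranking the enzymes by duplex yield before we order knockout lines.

Would duplex yield pick the right enzyme? It would if all the duplex came from the fold we care about. The slower material could be a quadruplex built from several strands, though, and taking that apart makes identical product. An enzyme could win on yield without opening any intramolecular quadruplex, even after buffer subtraction. We would then spend months on the wrong plants.

I will rank them by how much of the intramolecular band they remove.

1. I need reference lanes containing folded RNA alone, ready-made duplex and RNA annealed in lithium. Intramolecular RNA (M) normally leads, followed by duplex (D) and then the intermolecular form (H). H should be present without protein and reduced in lithium.

2. For every lane, including buffer controls and starting samples, I will sum M, D, H and any other RNA signal. Dividing each band by that sum gives m, d and h.

3. I will graph the three fractions over time for each enzyme and for buffer.

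4. My score will be U(t) = 1 − m(t)/m(0). I will record 1 − h(t)/h(0) as a separate activity.

5. An enzyme qualifies only if m decreases across replicates by more than it does in buffer. A flat m means no detectable intramolecular unfolding, whatever the yield. In that case I will try an easier, two-tetrad RNA to make sure the protein works.

6. I will fit falling fractions to f(t) = c + A·exp(−kt) and tabulate apparent rates with initial abundances.

7. I will see which loss accounts for the growth of d, and whether their rates agree.

There is too little evidence to predict what plant helicases prefer, so both, one or neither may qualify. My recommendation will cover only opening that lasts long enough to be captured, and only net loss if the two folded forms exchange strands.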